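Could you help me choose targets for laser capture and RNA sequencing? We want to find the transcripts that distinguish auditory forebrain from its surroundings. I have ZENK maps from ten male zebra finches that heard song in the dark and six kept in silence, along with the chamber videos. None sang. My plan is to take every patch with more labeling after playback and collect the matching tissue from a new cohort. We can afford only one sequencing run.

ZENK records what a bird did as well as what it heard. Playback provokes hopping even in darkness, and hopping induces ZENK around the song nuclei, so your auditory samples could include movement areas. Settle the map before cutting.

1. Have someone blind to treatment count hops, steps and wing movements during each session and the preceding hour.

2. Set a stillness cutoff from resting controls, without consulting the sections. Apply it to both groups, retain only awake birds, and report exclusions.

3. Replenish the groups if necessary. Keeping n birds takes about n/p, where p is the fraction that qualify. You may lose half your listeners or more, but that estimate is thinly supported, so take p from your videos.

4. Choose targets where still listeners exceed still controls. Capture the HVC shelf and RA cup separately from their neighbors.

5. Collect patches induced only in movers as separate, movement-associated samples.

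Keep any target that passes step 4 even if movement also activates it. Parts of the posterior lateral nidopallium respond to both.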